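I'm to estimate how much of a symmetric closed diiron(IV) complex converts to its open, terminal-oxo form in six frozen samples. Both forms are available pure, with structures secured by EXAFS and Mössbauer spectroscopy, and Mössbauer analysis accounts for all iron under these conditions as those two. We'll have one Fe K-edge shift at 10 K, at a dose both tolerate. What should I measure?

Photoreduction is the obvious worry, but our dose is tolerated.

Pre-edge area would be quickest, though I'd be letting one number stand for a structure. That inflates the expected species whenever something else gives the same number. A distorted closed core can be as intense as an open one, so with an unknown intermediate I'd need the Fe–Fe distance and the equivalence of the irons.

But that confusion needs an unrecognised form, and independent methods leave room for only my two. Area will do. I'll normalise standards and samples to the edge jump, fit them identically, and calculate the open fraction as (sample area − closed area)/(open area − closed area).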